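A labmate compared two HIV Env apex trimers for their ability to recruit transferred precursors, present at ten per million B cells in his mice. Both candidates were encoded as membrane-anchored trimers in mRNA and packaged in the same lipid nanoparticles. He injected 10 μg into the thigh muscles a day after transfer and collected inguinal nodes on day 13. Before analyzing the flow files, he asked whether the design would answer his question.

Most people would start by comparing donor fractions in the draining nodes, and that is right here. A shared intramuscular route can mislead when one arm is soluble apex trimer in Sigma adjuvant, which may need intraperitoneal delivery and a spleen readout to reveal its activity. Both of his candidates are mRNA-LNPs, which can prime rare precursors well from muscle, so no intraperitoneal arm is needed. He should proceed, expressing donor cells as a percentage of germinal center B cells and confirming specificity with antigen and epitope-knockout probes.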